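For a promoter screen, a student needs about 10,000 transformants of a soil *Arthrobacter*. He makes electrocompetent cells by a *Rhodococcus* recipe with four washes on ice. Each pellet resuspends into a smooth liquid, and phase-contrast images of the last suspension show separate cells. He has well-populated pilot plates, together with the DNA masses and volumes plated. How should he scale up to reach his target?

Most people would make more cells by the same cold recipe and run more cuvettes. That is correct here, as the origin of the counts shows.

Each pulse creates some number of transformants, T. Plating a fraction f samples about T × f of them, provided that little division occurs during recovery. A pilot count C therefore implies T = C/f. Equivalent pulses add together, so n cuvettes supply n × C/f transformants. Setting this equal to the target gives n = 10,000 × f/C.

Multiplying cuvettes would be wasteful if the preparation were suppressing T. That can happen when chilled washes drive a strain into aggregates, whose inner cells probably receive little plasmid. Washing at room temperature would then be the first change to test. This student's smooth suspensions and separate cells rule out aggregation, and his pilot plates show good uptake.

He should continue washing on ice, round n upward and allow a few spare cuvettes. Cell density, DNA mass and pulse settings should match the pilot, with one extra cuvette serving as a no-DNA control.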